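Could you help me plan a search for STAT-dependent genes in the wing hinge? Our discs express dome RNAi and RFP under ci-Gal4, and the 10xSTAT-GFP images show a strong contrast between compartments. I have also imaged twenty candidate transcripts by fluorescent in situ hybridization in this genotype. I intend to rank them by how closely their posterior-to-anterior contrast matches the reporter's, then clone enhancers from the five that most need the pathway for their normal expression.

Cells depleted of Dome overproduce Unpaired, because JAK/STAT normally restricts that ligand's expression, and the surplus drives posterior signalling above normal. Your contrast therefore mixes anterior loss with posterior gain. A gene induced only by excess signalling, or by a resulting switch towards wing fate, could top your ranking without normally needing the pathway.

Before cloning anything, repeat the probes and reporter imaging with stage-matched, neutral-hairpin discs processed in parallel. For every transcript, use background-corrected intensities to compute log2(RNAi anterior / control anterior) and, separately, log2(RNAi posterior / control posterior).

Rank candidates by the anterior decrease. Record posterior increases as possible responses to extra ligand. How far that ligand reaches is not known, so even the far posterior cannot stand in for controls. Stain for Nubbin and probe mirror to identify regions that have changed identity.

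Finally, retest your leading genes with anterior dominant-negative Dome, which retains Unpaired and avoids stimulating the other compartment. Allow for smaller decreases, since it may inhibit less completely. Clone from genes that fall anteriorly with both inhibitors.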